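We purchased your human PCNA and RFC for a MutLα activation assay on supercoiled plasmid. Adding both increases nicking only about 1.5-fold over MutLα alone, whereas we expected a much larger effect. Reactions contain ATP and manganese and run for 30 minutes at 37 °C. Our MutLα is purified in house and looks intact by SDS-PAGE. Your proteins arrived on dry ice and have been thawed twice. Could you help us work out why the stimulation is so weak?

The likeliest explanation is that manganese lets MutLα nick so well alone that there is little room for stimulation. Two thaws are unlikely to have inactivated PCNA, although RFC is more fragile. I would consider these causes in order:

1. Basal nicking is too high. Once most of the plasmid is nicked, further cuts go unseen. Reduce MutLα or the incubation time until it nicks only 5 to 10% alone. Raising salt also suppresses basal activity, so compare 50, 100 and 125 mM KCl, counting salt from the protein stocks.

2. Clamp loading is inefficient. Try 0.5 to 1 mM fresh ATP and 1 mM fresh manganese, with and without 2 to 5 mM magnesium to support RFC. Start with about 5 nM plasmid, 10 to 20 nM RFC and 50 to 100 nM PCNA trimer.

3. A contaminating nuclease is raising the background, which SDS-PAGE would not reveal. Substantial nicking by your MutLα in magnesium alone suggests this, and a similarly purified PMS2 E705K preparation is the best check. An additional heparin or ion exchange step should help.

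4. RFC has lost activity. Check that its ATPase is stimulated by PCNA and primed DNA, or try an unthawed vial. Store single-use aliquots at −80 °C.

The quickest test is to run 25 and 100 nM MutLα, with and without PCNA and RFC, sampling at 2, 5, 10 and 30 minutes. Include DNA alone and PCNA plus RFC without MutLα, then subtract background and compare initial rates. Stronger stimulation at early times or lower MutLα confirms the first cause. Use plasmid that is at least 90% supercoiled, since existing nicks shrink your window.

If stimulation stays weak, try a nicked heteroduplex with MutSα in magnesium, read on a denaturing gel, where dependence on PCNA and RFC is much stricter. Should RFC fail its check, send us the lot numbers and gel images so we can look into a replacement.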